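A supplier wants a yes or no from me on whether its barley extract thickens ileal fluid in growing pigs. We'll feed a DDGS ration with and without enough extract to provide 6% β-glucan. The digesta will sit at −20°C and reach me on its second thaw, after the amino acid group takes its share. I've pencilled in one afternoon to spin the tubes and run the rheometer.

Above all, I must add a second reading after 10 minutes at 80°C, for control and extract supernatants alike. I'll measure at 20°C first, then heat, cool back to 20°C and measure again.

Without that step I'd probably tell the supplier no, since these thawed samples read about level. Heated, the extract supernatant runs from severalfold to almost a hundredfold the heated control, which is its proper comparator. Which result is nearer the pig's own gut is still unresolved. I'll book a full day and send the supplier both comparisons.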